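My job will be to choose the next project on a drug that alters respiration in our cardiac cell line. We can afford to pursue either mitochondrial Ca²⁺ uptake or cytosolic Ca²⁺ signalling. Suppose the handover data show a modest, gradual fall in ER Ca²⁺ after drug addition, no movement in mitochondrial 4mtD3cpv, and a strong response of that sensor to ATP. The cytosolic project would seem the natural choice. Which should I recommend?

Choosing the cytosol would stake the project on one flat trace. The ATP response doesn't secure it, because a sensor can catch a large transient and miss a creeping change. With resiniferatoxin in a cardiac line, mito-R-GECO1 can rise while 4mtD3cpv shows nothing. I need to find out whether our drug does that too.

I'll run the two probes on sister coverslips, adding drug mid-recording. For the red probe I'll calculate change over baseline and subtract a vehicle trace of equal duration, since no ratio will correct drift. Any extra signal would probably reflect higher affinity, but R-GECO1 is pH-sensitive, and a drug that alters respiration could shift matrix pH. So I'll measure that as well, and if it leaves doubt, see whether blocking the mitochondrial Ca²⁺ uniporter removes the rise. Resting comparisons between dishes can stay with 4mtD3cpv.

A rise that passes those checks would justify testing whether uptake drives the respiratory effect. Two flat probes, across doses with confirmed ER release, would favour the cytosolic project. I'll recommend doing this comparison before funding either.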